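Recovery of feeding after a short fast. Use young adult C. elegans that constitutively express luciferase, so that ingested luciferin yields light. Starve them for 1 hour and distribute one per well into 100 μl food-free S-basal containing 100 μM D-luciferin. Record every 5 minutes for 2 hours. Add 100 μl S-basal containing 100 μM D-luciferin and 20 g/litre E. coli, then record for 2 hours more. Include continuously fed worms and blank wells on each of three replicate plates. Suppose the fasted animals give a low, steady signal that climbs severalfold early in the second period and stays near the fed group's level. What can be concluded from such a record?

The main alternative to consider is that the addition itself brightens the wells. Both solutions contain 100 μM luciferin, however, so its concentration does not change. Fresh substrate would matter only if one worm had depleted most of the luciferin in 100 μl within two hours, which is implausible and at odds with the steady baseline. Pipetting could briefly disturb the animals, but would hardly hold them severalfold higher, at the fed level, for two hours. A buffer-plus-luciferin addition would measure that small effect.

Food might also raise ATP and thus light output. Yet adults have reserves to cover about three hours without food, so a severalfold ATP-driven change is unlikely, whereas bacteria are well known to stimulate pumping quickly. The added turbidity would, if anything, reduce the detected light.

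You can conclude that the worms ingest little without food and promptly resume sustained feeding when it returns, reaching about the continuously fed level, provided those controls also end in 200 μl with 10 g/litre bacteria. The total fast is about three hours, including the first recording. The record shows no sustained compensatory overeating, although five-minute sampling could miss a brief burst.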